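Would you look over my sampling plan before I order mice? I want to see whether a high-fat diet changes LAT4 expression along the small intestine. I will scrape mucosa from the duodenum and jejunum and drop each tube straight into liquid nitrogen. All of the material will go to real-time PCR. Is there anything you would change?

Your collection method suits your assay. Scrapings become a concern when LAT4 is measured by Western blot, because the protein can be too degraded to quantify, and that work calls for washed villi isolated cold. You are measuring only mRNA, which is usable from immediately frozen scrapings regardless of whether the transporter is intact.

Take matching segments at the same time of day, store them at −80°C, and homogenize in RNA lysis reagent without letting them thaw first. Run your usual RNA quality checks and normalize to stable reference genes. Go ahead and scrape.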